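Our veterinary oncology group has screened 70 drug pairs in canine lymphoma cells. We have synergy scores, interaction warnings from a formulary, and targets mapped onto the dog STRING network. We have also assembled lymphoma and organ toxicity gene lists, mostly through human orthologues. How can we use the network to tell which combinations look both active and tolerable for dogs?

The usual approach calculates shortest-path separation and treats nearness to toxicity genes as danger, but that can condemn the wrong pairs. In human cancers, synergistic combinations without warnings tend to sit closer than antagonistic, flagged ones to toxicity genes as well as disease genes.

Ask which genes each pair preferentially reaches. Retain edges scoring above 400 and normalize the adjacency matrix to obtain W. Give the pooled targets equal shares of p₀, then repeat p ← 0.5Wp + 0.5p₀ until it settles. Remove the targets, sort the remaining probabilities, and cut at the point farthest from the line joining the curve's ends. Test the genes above it by positive-tailed preranked enrichment, using separate sets of 5–500 genes.

Compare normalized scores between your synergistic, unflagged pairs and your antagonistic, flagged pairs with rank-sum tests. Look for stronger lymphoma enrichment in the former, and stronger general and hepatic toxicity enrichment in the latter. Cardiac and neurological sets may remain inverted. These directions are not established in dogs, so inspect both before ranking anything.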